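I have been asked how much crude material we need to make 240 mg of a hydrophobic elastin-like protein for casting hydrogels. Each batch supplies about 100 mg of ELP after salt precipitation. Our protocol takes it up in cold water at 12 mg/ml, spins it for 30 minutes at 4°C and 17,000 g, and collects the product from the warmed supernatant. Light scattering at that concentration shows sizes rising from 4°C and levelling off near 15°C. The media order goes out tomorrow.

The batch count depends on how much ELP survives the cold spin. At 4°C this protein has only begun to aggregate, so most should remain in the liquid. I cannot budget for all of it, though, because even a clear solution can hold early aggregates, and a longer spin probably sediments more of them.

I will use required input = target ÷ (1 − loss). With our 30-minute spin, I should allow for losing about a third, which means roughly 360 mg, or four batches. With a 2-minute spin, I should allow for about a fifth, which means 300 mg, or three batches. Both are minimums, since later handling may cost more.

Those allowances rest on thin evidence and may not fit our construct. I will spin aliquots of the first batch for 2, 10 and 30 minutes, measure ELP in both fractions by densitometry, and correct for dilution and volume. Loss is pellet ELP divided by total ELP. I will order media for four batches, adopt the shortest spin that clears contaminants, and then recalculate.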